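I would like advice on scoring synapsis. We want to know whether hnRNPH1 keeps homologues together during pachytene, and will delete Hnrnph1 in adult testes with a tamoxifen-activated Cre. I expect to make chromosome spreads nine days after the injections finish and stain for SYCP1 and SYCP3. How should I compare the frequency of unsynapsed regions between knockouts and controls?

Settle the harvest date before the scoring scheme, because a spread shows only surviving nuclei. With Hnrnpa2b1 deleted by Ddx4-CreERT2, spermatocytes are largely depleted on day 2 after dosing and then undergo apoptosis. Four days later, very few late pachytene cells remain, and the pachytene population as a whole is mostly protein-positive. Your gene might follow another timetable, but normal synapsis on day 9 could simply come from nuclei that contain hnRNPH1.

Run a small series on days 0, 2, 4 and 6, with two or three knockouts and tamoxifen-treated controls each time. Use sections, since spreads do not give cell numbers per tubule. Stain for hnRNPH1, SYCP3 and H1t, stage with peanut agglutinin, and record both pachytene counts and protein loss at each stage. Go beyond day 6 if little protein has been lost.

Make your spreads on the earliest day when pachytene cells are still numerous and mostly negative. Section the other testis to verify depletion, and then compare the blindly scored proportion of nuclei with unsynapsed autosomes, treating each mouse as one replicate.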